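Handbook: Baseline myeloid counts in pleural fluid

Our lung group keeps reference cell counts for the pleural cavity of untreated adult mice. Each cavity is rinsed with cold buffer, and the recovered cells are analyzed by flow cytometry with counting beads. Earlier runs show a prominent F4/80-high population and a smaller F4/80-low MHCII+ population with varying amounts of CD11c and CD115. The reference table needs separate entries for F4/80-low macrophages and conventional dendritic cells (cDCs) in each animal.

The usual first attempt is to call every CD115+ cell a macrophage. In the resting peritoneum this overcounts macrophages and undercounts cDCs equally, because CD115+ CD11c+ cells contain both. CD64 and CD206 fail to resolve them, whereas intracellular RELMα marks the monocyte-derived portion. The evidence comes from small peritoneal experiments, so pleural assignments are provisional until validated.

1. Stain for viability, CD45, lineage (CD3, CD19, Ly6G, Siglec-F), Ly6C, CD11b, F4/80, MHCII, CD11c and CD115. Work cold, because warming causes CD115 loss.
2. Fix, permeabilize and stain for RELMα. Set positivity with an identically treated fluorescence-minus-one control, since processing changes background. These cells cannot be recovered alive.
3. Select live CD45+ lineage-negative singlets. Set aside Ly6C+ MHCII− monocytes and F4/80-high macrophages, some of which also express RELMα.
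4. Plot CD115 against CD11c for F4/80-low MHCII+ cells. Score CD115− CD11c+ cells as cDCs, including CD11b− ones. Score CD115+ CD11c− cells as macrophages regardless of RELMα, since their peritoneal counterparts are replenished through CCR2.
5. Split the double-positive cells, which is the decisive step. With D cells and a RELMα+ fraction p, add pD to macrophages and (1 − p)D to cDCs. Measure p in every animal because it can vary.
6. Check the stain. Monocytes and CD115− cDCs should be essentially negative, while CD115+ CD11c− cells supply a positive control. If separation is poor, give a range by assigning all of D to each lineage in turn.
7. Treat Ly6C+ cells in the RELMα− double-positive gate as probably monocyte-derived, because immature cells may lack RELMα. Report any CD115− CD11c− remainder, which may indicate CD115 loss or contamination.
8. Validate in pleural samples by testing whether the RELMα+ portion depends on CCR2 and the negative portion on Flt3L. Revalidate after any intervention, because type 2 cytokines induce RELMα and inflammation recruits monocytes without it.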